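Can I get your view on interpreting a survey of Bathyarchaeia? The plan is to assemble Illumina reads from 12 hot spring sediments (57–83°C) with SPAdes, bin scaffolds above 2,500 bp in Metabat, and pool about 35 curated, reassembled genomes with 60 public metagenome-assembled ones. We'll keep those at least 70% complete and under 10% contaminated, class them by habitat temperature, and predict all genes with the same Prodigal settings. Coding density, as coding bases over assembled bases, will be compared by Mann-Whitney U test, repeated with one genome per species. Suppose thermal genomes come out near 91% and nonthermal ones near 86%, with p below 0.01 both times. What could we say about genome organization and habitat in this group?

You could say that, among the sampled Bathyarchaeia, genomes from thermal habitats are more densely coding, with about 9% noncoding sequence against 14%. That is a substantial association and is consistent with streamlining in hot environments, although it would not establish temperature as the cause.

The gap is unlikely to come from genome recovery. Coding density is a ratio, so missing up to 30% of a genome removes coding and noncoding bases roughly together. For genes of around 900 bp, your figures imply roughly 90 versus 145 noncoding bases per gene. Differences in fragmentation mainly affect genes at scaffold ends and would struggle to produce that much change, while uniform Prodigal settings remove differences between the original annotations.

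Shared ancestry matters more for the interpretation. Keeping one genome per species shows that repeatedly sampled species are not driving the result, but the Mann-Whitney test still treats related species as independent. If most thermal genomes belong to one or two clades, you could be counting one or two ancient compaction events dozens of times, and the p value would overstate the evidence for a habitat effect.

Map habitat and coding density onto a marker-gene tree and run a phylogenetic regression. Higher density in several independent thermal lineages would support repeated compaction associated with hot habitats. If it is confined to one clade, describe it as a feature of that thermal lineage.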